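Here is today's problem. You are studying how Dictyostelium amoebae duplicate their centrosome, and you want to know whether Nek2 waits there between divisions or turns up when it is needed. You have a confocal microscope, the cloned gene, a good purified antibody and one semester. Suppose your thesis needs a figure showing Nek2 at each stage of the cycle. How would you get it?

Most of you would overexpress a fusion and back it up with the antibody. In Dictyostelium, that fusion sits at centrosomes all cycle long, and one single-band Nek2 antibody agrees with it. Yet a knock-in is detectable there only around mitosis. Plk fusions show the same split. Excess protein and cross-reaction are possible reasons, and that reassuring agreement excludes neither. So put mNeonGreen into the native gene, under its own promoter. Too dim? Use two Neon copies and leave expression alone. Film that line dividing, and build your figure from those frames.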